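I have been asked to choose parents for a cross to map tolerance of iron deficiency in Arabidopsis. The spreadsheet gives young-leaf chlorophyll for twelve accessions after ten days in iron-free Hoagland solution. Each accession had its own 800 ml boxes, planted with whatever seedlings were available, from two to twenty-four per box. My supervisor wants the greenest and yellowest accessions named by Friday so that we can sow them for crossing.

If I simply pick the extremes, I may be selecting for good germination. Plants in full boxes had one twelfth the manganese and zinc supply of those in sparse ones. Those metals enter through the induced iron-uptake machinery and seem to deepen yellowing, so crowding could pass for tolerance. I'll plot chlorophyll against volume per plant, though that cannot fully separate density from genotype. Before naming parents, I'll regrow all twelve at two plants per box, with normal manganese and zinc, replicate boxes and matching iron-fed controls. That ranking will decide the cross.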